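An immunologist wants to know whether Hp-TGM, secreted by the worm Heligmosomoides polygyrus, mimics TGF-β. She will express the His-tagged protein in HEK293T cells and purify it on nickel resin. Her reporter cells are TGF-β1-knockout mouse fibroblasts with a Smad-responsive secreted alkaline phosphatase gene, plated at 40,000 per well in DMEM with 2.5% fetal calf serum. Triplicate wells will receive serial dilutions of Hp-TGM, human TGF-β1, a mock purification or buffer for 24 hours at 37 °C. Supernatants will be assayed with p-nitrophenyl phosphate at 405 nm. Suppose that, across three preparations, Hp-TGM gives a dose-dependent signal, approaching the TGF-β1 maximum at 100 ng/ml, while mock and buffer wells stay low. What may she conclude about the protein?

I'll follow the protein from the cell that makes it. It is folded and secreted by HEK293T cells, sits in medium that contains some mammalian TGF-β, and is then captured on nickel and washed. Could TGF-β travel with it? Anything sticking to the resin should also appear in the mock purification, which stays low. A passenger bound specifically to Hp-TGM would escape that control, but it would have to survive washing in all three preparations and remain available to receptors, at very roughly one percent of the protein mass. I think that is unlikely.

Next, the protein spends 24 hours at 37 °C with the fibroblasts and calf serum. The cells cannot supply their own TGF-β1, but the serum brings latent TGF-β, so I wonder whether Hp-TGM might simply release it. At 2.5% serum, I roughly estimate a few tenths of a nanogram per millilitre. That is enough for a sensitive reporter to detect, so I cannot dismiss it outright. However, approaching the maximum typically takes something around a nanogram per millilitre or more. Hp-TGM would have to activate essentially the whole pool, and even that would probably fall short. The low buffer wells show that little activates spontaneously. Direct stimulation is the simpler explanation for so large a response.

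From the fibroblast's side, Smads are phosphorylated within an hour of receptor engagement, and phosphatase then accumulates in the medium. The reading therefore records the response even if the protein loses some activity overnight.

I would let her conclude that Hp-TGM is a functional TGF-β mimic in this assay, activating Smad-dependent transcription in a dose-dependent way with near-full efficacy at 100 ng/ml. That does not establish equal potency, receptor binding or the same effects on immune cells. To establish the mechanism, I would next look for activity that survives a pan-TGF-β neutralizing antibody but is abolished by an ALK5 inhibitor, and then measure receptor binding.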